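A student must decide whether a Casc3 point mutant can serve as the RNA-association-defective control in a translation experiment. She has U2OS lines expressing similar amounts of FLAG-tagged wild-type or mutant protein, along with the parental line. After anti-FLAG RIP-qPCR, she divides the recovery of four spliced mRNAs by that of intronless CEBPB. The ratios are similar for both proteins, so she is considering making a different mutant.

**1. Do these ratios justify abandoning the mutant?**

They do not. Casc3 and eIF4A3 crosslink to intronless mRNAs as a class above control levels, although less than to spliced mRNAs. CEBPB may therefore carry real signal. A mutation that reduced binding to targets and CEBPB by the same factor would leave every ratio unchanged, and she would discard exactly the construct she needs.

**2. What analysis should decide the matter?**

She needs a background measurement for each amplicon. She should save input from all three lines and perform identical anti-FLAG IPs, with the parental line providing the control. In every sample she measures the targets, CEBPB and one or two more intronless mRNAs, including no-RT reactions.

Recovery as percent input is 100 × f × 2^(Cq_input − Cq_IP), where f is the input volume over the lysate volume per IP. Dividing tagged-line recovery by parental recovery for the same amplicon gives enrichment. She reports both recoveries and analyzes log ratios across biological replicates. If parental signal is too low to quantify, she uses the quantification limit and states a lower bound.

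She then compares mutant with wild type by percent input, since very small control values make ratios unstable. The mutant suits her purpose if its recovery drops to about the parental level while wild-type recovery stands clearly above it. Her original ratios describe only preference for spliced RNA.

**3. Could CEBPB still turn out to be a sound negative?**

Yes, it could. Evidence differs among labs, some intronless transcripts look unbound in qualitative RIP, and crosslinking does not establish the size of the error in qPCR. She should repeat the IP after confirmed depletion of the tagged protein, normalizing each condition to its own input. Target recovery should fall. CEBPB passes only if it starts near the parental control and does not respond.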